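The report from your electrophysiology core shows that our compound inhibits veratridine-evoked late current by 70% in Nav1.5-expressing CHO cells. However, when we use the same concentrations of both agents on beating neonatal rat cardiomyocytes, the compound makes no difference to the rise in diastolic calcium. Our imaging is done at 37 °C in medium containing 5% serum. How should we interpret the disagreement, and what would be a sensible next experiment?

My first suspicion is that serum binding lowers your compound's free concentration, assuming the patch recordings were serum-free. A voltage-clamp dose of veratridine may also be excessive in beating cells, where sodium accumulates, so the unblocked 30% could still saturate the calcium response. Both results could therefore be right.

Next, find a submaximal veratridine dose by titrating up from tens of nanomolar. That can suffice in paced adult mouse myocytes, though yours may differ. Then compare 0 and 5% serum in the same buffer at 37 °C, paced at a fixed rate. Pretreat for 15 minutes with vehicle, compound or 30 µM tetrodotoxin, then add that dose.

- Protection only without serum suggests binding, so measure the free fraction and adjust the dose.
- Protection with and without serum suggests the original veratridine dose hid partial block.
- Protection only by tetrodotoxin suggests insufficient block in myocytes. Repeat the patching at 37 °C with a more depolarized holding potential, and test 100 nM tetrodotoxin on myocytes for contributions from isoforms other than Nav1.5.
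- If neither protects, lower the veratridine and check for phototoxicity or drift without it.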